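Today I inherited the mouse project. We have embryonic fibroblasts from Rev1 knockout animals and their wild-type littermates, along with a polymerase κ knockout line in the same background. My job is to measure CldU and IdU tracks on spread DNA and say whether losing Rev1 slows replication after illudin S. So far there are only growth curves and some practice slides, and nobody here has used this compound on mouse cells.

My habit would be to add the second label as soon as the drug comes off. That could hide the very defect I am looking for. Replication goes on deteriorating for hours after illudin S is removed, presumably because adducts form only once cells have reduced the compound. The schedule has to allow for that, even though the colors will no longer meet.

Here is my starting plan, which needs five hours plus washes.

1. I will pulse with 25 µM CldU for 30 minutes and wash, giving me an undamaged reference.
2. I will apply 50 ng/ml illudin S for one hour.
3. I will wash and return the dishes to the incubator for three hours with neither drug nor label. This is the step I must protect.
4. I will pulse with 250 µM IdU for 30 minutes.
5. I will rinse in cold PBS, harvest, spread and stain.
6. I will score the colors as separate populations and calculate median IdU length divided by median CldU length within each condition. Nearby tracks need not belong to one fork after so long an interruption.

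Each genotype gets a vehicle dish on the same clock. The pulses are equally long, so those ratios should be close to one. Wild-type cells may cope well enough to stay there even with drug, which makes the polymerase κ knockout my check that the treatment worked.

The three-hour figure has thin support, from human fibroblasts, and the chemical explanation is an inference. Mouse cells could activate the compound at another rate. Before testing Rev1, I will therefore run wild type and the polymerase κ knockout with gaps of zero, one and three hours, and adopt the shortest that clearly separates them. BrdU pulses read by flow cytometry can independently show when synthesis falls. I will not stretch the gap for convenience, since by around six hours fork collapse may be mixed in with slowing.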